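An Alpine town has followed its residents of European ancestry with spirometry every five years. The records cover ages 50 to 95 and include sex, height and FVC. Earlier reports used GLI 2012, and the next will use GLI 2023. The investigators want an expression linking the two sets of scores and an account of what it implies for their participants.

Begin with how a pooled reference sample is assembled. Within one sex, group g supplies n(g, a) people at age a and receives a single weight w(g). Its share at that age is

s(g, a) = w(g) × n(g, a) / Σ [w(k) × n(k, a)],

where the sum covers all groups. At a given height, the fitted prediction is roughly

P(a) ≈ Σ [s(g, a) × V(g, a)],

where V is each group's typical volume. P therefore changes both when lungs age and when shares shift. If reference counts are available, calculate the shares by age band and look for a trend.

Europeans have the largest predicted volumes and dominate the oldest weighted GLI 2023 data, which would offset part of the decline. The smooth curve was also fitted afresh, so nothing confines it to the range of the 2012 predictions. Assuming that Europeans always gain is therefore unsafe.

First, evaluate both equations over the residents' ages and heights for each sex. Expect GLI 2023 FVC to exceed the European value after about 78 in women of 163 cm and 91 in men of 177 cm, and earlier in taller people.

Second, percent predicted equals 100 × FVC / P, and measured FVC is unchanged, so

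new percentage = old percentage × P(old) / P(new).

Beyond the crossover, this ratio is below one and scores fall.

Third, calculate relative annual decline as 100 × [P(a) − P(a + 1)] / P(a). All 2012 groups should agree, which checks your code. Over ages 65 to 95, GLI 2023 declines about a third less in women and a quarter less in men. Someone tracking the old curve thus drifts downward in the new z score, which can resemble disease.

Finally, repeat the analysis with GLI 2012 Other, which averages the four groups while keeping their trajectory. Report it beside the recommended GLI 2023 if conclusions differ.

The weighting explanation has not been tested by refitting, and sparse data in the very old leave it unclear which curve better represents healthy aging.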